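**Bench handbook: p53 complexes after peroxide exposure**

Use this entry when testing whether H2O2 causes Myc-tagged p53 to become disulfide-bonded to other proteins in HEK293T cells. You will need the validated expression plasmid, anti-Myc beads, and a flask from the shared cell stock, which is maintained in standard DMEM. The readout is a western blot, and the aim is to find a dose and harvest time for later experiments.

1. **Change the growth medium in advance.** Use DMEM with 1 g/L glucose, 10% fetal bovine serum and 2 mM glutamine. This choice matters most. Our stock medium contains 4.5 g/L, at which peroxide gives almost no p53 complexes, while low glucose permits roughly diamide-level amounts. NADPH-driven disulfide removal is the likely but untested explanation.

2. **Pilot the adaptation.** Try one night and several days, because the time required is unknown.

3. **Retain high-glucose plates.** The effect rests on a few blots of overexpressed p53, and some proteins oxidize well regardless. Leave plates untreated in both media to detect oxidation from glucose limitation itself.

4. **Keep adapted cells in low glucose while titrating H2O2.** Do not substitute a PBS exposure of stock cells. Removing serum and pyruvate at that stage does not bring the complexes back.

5. **Add a diamide control and harvest early.** Start near 200 µM to verify detection. Its complexes peak at around 15 minutes and are mostly gone within an hour.

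6. **Block free thiols.** Apply 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, then lyse in buffer containing 100 mM iodoacetamide. This prevents bonds from forming or shuffling during handling.

7. **Immunoprecipitate and divide each sample.** Enrichment helps because only a minority of p53 may be oxidized. Run one half with reductant and one without. Genuine complexes are discrete high-mass bands that return to monomer on reduction.

8. **Troubleshoot if only diamide works.** Blot for phosphorylated CHK2 to confirm peroxide delivery. Then try glucose oxidase for continuous exposure, expecting less signal than with diamide. Auranofin also uncovers complexes by inhibiting thioredoxin reductase, though the bands differ.

9. **Record the glucose concentration with every blot.** A negative result cannot be interpreted without it.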